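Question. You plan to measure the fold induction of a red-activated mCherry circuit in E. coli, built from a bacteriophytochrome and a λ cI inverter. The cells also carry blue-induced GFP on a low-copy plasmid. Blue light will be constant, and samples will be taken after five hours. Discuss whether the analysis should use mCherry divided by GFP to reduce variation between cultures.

Model answer. The proposed reference shares a cell with a regulator that changes with the treatment. Regulators can influence genes outside their designed circuit, and a denominator that follows the treatment biases every ratio. Here cI falls under red light. If GFP consequently rises, dividing by it will understate mCherry induction.

A cI inverter can lower a partner lacking any designed cI target when cI is high and its own output is off. This runs opposite to reporter burden, and the mechanism is unknown. I would therefore tabulate expected cI for each condition, and first examine background-corrected GFP per OD alone. A red-on to red-off ratio above one suggests suppression. I would repeat this with the same sensor lacking the inverter, where loss of the difference would implicate the inverter. Unless GFP proves steady in the original strain, I would report mCherry per OD.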